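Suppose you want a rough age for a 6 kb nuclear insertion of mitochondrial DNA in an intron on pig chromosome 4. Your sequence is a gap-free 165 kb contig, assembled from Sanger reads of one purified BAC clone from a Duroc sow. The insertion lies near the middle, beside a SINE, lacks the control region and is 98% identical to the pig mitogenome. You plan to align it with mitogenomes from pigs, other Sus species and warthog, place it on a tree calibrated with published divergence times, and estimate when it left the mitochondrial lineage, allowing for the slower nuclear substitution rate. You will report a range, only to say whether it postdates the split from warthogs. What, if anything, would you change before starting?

The first concern with a sequence this close to the mitogenome is whether it is really nuclear. In a whole-genome assembly, true mitochondrial reads can be joined to nuclear ones or overwrite an insertion's differences. Your reads came from one purified BAC, however, and run without gaps into long nuclear flanks, so there is little opportunity for either. A cloning chimera would require mitochondrial DNA to land between two pieces of the same intron, which is far-fetched. Sanger consensus errors should be negligible beside roughly 120 differences.

The neighbouring SINE could complicate placing the exact boundary, but it won't affect an alignment confined to the mitochondrial portion. Losing the control region is no handicap, since it aligns poorly and saturates quickly. Using a single sow leaves the insertion's frequency unknown, but you aren't asking about that.

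What does separate the insertion from every other sequence in your tree is the time it has spent in the nucleus. There it has changed more slowly and without selection on its proteins, so converting 2% directly into years with one clock would mislead. You already allow for the slower rate, and its attachment point among the mitogenomes carries most of the information you need. Some of that 2% may also reflect the difference between European and Asian maternal lineages, or the donor may have belonged to a lineage now extinct. Either could shift the age within Sus, but is unlikely to carry it past the warthog split.

The margin there should be wide, as I'd expect pig and warthog mitogenomes to differ by several times 2%. An insertion predating their separation ought to differ from modern pig by at least the changes accumulated along the pig lineage since then, even if it had itself stopped evolving.

I would go ahead without changing anything. I'm quite confident that the insertion will fall within or beside Sus and postdate the warthog split, and much less sure of the numerical age, which your range already acknowledges.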